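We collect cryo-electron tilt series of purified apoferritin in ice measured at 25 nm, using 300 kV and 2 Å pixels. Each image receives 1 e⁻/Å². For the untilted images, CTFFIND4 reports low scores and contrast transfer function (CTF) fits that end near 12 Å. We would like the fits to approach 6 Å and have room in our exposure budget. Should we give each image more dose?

Raise the dose per image, and check how far the fits extend. The reason follows from how Thon rings form.

A thin layer at defocus z contributes power proportional to sin²χ at spatial frequency k. Here χ = πλzk² plus terms independent of depth, and λ is the electron wavelength. Since sin²χ = (1 − cos 2χ)/2, the rings come from the cosine term.

A specimen of thickness t contains layers spanning a defocus range t. Treating their powers as additive and averaging over depth multiplies the cosine by sin(x)/x, where x = πλtk². Ring contrast first vanishes at x = π, which corresponds to a resolution d = 1/k = √(λt). This simple model gives a scale rather than an exact fitting limit.

Dose appears nowhere in that factor. Extra electrons make surviving rings clearer against shot noise, but cannot restore rings that have cancelled. At 300 kV, λ is 0.0197 Å, so a 250 nm cellular lamella has d near 7 Å, with fading well before that. This plausibly explains why more dose on lamellae raises the score while barely extending the fit, and why thinner milling is the thing to try there.

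Your ice is 25 nm, or 250 Å, giving d = 2.2 Å, beyond your 4 Å Nyquist limit. At the 6 Å target, x is 0.43 and about 97% of the ring contrast survives. Defocus spread is negligible, leaving shot noise as the natural suspect.

Proceed in the usual way.

1. Record untilted images of fresh, similar areas at 1, 2 and 4 e⁻/Å², keeping defocus fixed.
2. Fit them with identical settings, noting score and fitted resolution separately.
3. Choose the lowest dose that reaches your target, testing higher if the fits are still improving.
4. Divide your total exposure budget by that dose to find how many tilts you can afford.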